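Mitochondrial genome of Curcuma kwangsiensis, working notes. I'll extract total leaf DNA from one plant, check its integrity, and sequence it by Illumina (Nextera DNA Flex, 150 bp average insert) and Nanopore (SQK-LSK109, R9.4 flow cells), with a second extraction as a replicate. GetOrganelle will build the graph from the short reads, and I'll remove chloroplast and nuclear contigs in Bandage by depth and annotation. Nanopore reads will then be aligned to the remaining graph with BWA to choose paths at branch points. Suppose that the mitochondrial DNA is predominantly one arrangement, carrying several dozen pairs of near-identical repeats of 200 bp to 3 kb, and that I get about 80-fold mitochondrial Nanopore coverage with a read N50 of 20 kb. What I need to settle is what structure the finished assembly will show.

Consider what happens to a stretch of mitochondrial DNA carrying one of your repeats. In the Illumina library it is cut to about 150 bp, shorter than even the smallest repeat, so it loses its connection to its two flanks. The copies collapse into shared nodes, and the initial graph will look tangled. Choosing paths from those reads alone could certainly create false joins.

In the Nanopore library, the same stretch usually stays attached to both neighbours. Spanning a 3 kb repeat with 1 kb anchors takes 5 kb, well below your 20 kb N50. At 80-fold coverage, I would expect roughly 50 or more spanning reads per copy. R9.4 errors will not disguise kilobase-long unique flanks, and ligation chimeras are rare and scattered. False joins would become a serious concern with repeats approaching the read length, which you do not have.

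Inside the leaf, the longer repeats may occasionally recombine, so some reads will support alternative junctions. They would need to approach the main junctions in abundance to confuse the choice. With one arrangement predominating, they should form a clear minority.

The stretch most easily mislaid is a recent plastid-derived insertion, which can share a high-depth node with the chloroplast and be removed during pruning. This would leave visible dead ends with long reads running beyond them. Keep such nodes where they connect mitochondrial contigs, and use those reads to restore any you have cut.

Your finished assembly should therefore show the true predominant arrangement, with the repeats resolved into their separate positions, most likely as one circular map if that arrangement closes. Report spanning-read counts for the main and alternative junctions. The circle describes sequence connectivity, while the physical molecules in the leaf may be linear, branched or circular.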